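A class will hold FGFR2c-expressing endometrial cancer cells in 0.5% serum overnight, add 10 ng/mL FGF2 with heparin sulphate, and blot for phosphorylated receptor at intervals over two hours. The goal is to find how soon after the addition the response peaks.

**When can this preparation mislead?**

It can mislead during searches for autocrine signaling. In one such line, starvation diminishes native FGF2 and basal phosphorylation while added FGF2 remains effective. Outcomes differ by laboratory, so those searches should check both measurements in full and low serum.

**Does that concern apply here?**

No. The class is timing a response to ligand that it supplies, and that response survives starvation.

**Which medium should the class use?**

High basal signal in full serum could obscure the peak, whatever its source. The class should starve the cells as intended.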